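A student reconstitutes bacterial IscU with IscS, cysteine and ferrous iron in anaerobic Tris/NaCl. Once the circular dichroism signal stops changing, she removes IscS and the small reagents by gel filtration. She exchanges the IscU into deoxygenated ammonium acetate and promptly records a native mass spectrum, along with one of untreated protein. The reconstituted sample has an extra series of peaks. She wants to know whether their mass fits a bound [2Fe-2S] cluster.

Convert the peaks to neutral masses and subtract the mass of untreated IscU, using the spectra already recorded. A protein of mass M carrying z extra protons appears at m/z = (M + 1.007z)/z, so M = z(m/z − 1.007). Assign z from neighboring peaks in each series. For two species of equal charge, the proton terms cancel, leaving ΔM = z × Δ(m/z). One [2Fe-2S] cluster should add roughly 174–176 Da. To confirm its composition, prepare samples with iron-57 or sulfur-34 cysteine, which should add about another 2 or 4 Da, respectively.

Ammonium acetate becomes a problem when IscS has to build the cluster in the solution being sprayed. It inhibits that reaction, so a live time course calls for ammonium formate and an optical comparison with Tris/NaCl. Here, assembly finished in Tris/NaCl, and the enzyme was removed before the sample met acetate. No reaction rate enters the calculation, and the buffer only has to carry an existing product into the instrument. She can keep ammonium acetate and assign the peaks as usual.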